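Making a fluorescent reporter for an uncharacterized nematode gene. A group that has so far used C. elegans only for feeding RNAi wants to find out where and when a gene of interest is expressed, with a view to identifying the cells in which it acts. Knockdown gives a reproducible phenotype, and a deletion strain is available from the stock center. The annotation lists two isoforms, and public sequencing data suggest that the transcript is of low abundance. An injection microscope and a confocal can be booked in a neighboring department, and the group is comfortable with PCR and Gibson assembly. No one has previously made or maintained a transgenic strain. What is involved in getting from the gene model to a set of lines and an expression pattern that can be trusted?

Start with a rescuing GFP fusion. Gibson-assemble the upstream region (usually 2 to 3 kb), the gene with introns, and its own 3' UTR, tagging an end both isoforms share without disrupting targeting signals. Check WormBase first, since an operon would put the promoter elsewhere.

Inject about 30 young adults with 10 ng/µl construct, a rol-6 marker and carrier DNA to 100 ng/µl total. Single the F1 rollers and keep three independent transmitting lines. Freeze them promptly and maintain by picking rollers.

Cross into the deletion, and image all stages beside nontransgenic controls, because gut granules autofluoresce. Trust patterns shared by lines that rescue your phenotype. If rescue fails even without the tag, distant regulatory elements may be missing. Try co-injecting overlapping fosmids extending roughly 25 to 40 kb on each side, then trim if they rescue.

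Arrays are mosaic and usually silenced in the germline, so confirm with a CRISPR knock-in. If that is too faint, an SL2-linked nuclear reporter concentrates the signal and simplifies cell identification.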